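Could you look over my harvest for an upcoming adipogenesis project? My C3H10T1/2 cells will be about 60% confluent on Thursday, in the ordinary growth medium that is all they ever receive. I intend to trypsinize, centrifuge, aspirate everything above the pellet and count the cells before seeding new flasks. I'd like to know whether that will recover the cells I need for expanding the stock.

A hasty answer would see the word adipogenesis and send you searching for floating fat cells, which adds work for no benefit here.

That search matters when harvesting differentiated cultures. Their adipocytes float in some preparations and pellet in others, so throwing away either fraction unseen can lose the wanted cells. Differentiated C3H10T1/2 cultures do yield floating adipocytes.

Your flasks, however, are subconfluent and have had only growth medium. You want lipid-poor progenitors, and those pellet.

Detach the cells as usual, stop the trypsin with complete medium and spin at your normal passaging setting. Aspirate the liquid without disturbing the pellet. Resuspend in fresh growth medium, mix well, count and seed at your usual density. There is no reason to sort by size or save the surface.

When you eventually harvest induced cells, examine the surface, supernatant and pellet of a small sample before discarding anything. On Thursday, go ahead as planned and discard the upper fractions unchecked.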